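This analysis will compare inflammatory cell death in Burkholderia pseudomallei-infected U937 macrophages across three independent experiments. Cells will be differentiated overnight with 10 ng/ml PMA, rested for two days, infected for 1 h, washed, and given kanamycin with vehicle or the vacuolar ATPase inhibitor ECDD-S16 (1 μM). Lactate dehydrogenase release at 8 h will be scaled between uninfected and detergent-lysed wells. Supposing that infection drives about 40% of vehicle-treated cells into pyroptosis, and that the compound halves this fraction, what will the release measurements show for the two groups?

Pyroptotic cells rupture and release their lactate dehydrogenase, so scaled release should roughly track the fraction that has died. Any killing by ECDD-S16 itself would add to the signal and understate protection. However, death from vacuolar ATPase inhibition generally develops over a day or more, and these rested, largely nondividing macrophages will be exposed for only about eight hours. Direct lysis is therefore unlikely to close much of a 20-point gap. With spontaneous release set to zero and detergent lysis to 100%, the three experiments should average roughly 40% release with vehicle and roughly 20% with ECDD-S16, a reduction of about half.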